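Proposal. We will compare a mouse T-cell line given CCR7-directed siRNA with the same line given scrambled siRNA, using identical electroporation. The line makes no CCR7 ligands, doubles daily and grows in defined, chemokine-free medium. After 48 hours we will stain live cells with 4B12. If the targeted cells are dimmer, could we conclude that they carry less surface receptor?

Review. Electroporation stress is the familiar objection, but both groups share it. Inferring amount from a single site can also mislead when something covers it, as a sugar chain does on some abundant but faintly staining HIV envelope proteins. For 4B12, bound CCL19 can make receptor-bearing cells look depleted. Reports are mixed, so comparisons involving ligand-rich tissue need checking with acid-washed and mock-washed aliquots.

That effect requires ligand, and neither your cells nor your medium supplies any. Dimmer staining would therefore support reduced surface CCR7. Stain directly as proposed, and compare background-subtracted medians across independent transfections.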